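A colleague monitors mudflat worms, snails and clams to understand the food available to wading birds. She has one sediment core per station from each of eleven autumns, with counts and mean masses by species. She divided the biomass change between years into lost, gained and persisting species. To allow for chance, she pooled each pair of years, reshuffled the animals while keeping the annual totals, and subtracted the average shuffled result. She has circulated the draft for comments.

The subtraction needs replacing, because it removes the change she wants to measure. If every species halved, the shuffled years would keep their unequal totals and reproduce the entire fall, leaving an expected excess of zero. Pooling also puts real turnover into the baseline. Noise measured inside a single core can contain neither. Provided coring effort was constant, she should proceed as follows.

1. For each core of N animals, draw k from a Poisson distribution with mean N/2, redrawing unless both halves would contain animals. Pick k individuals without replacement for A, leaving the rest as B.

2. Partition A against B and the reverse to get the lag-zero controls. Loss is minus the biomass of species unique to the first, gain is the biomass of those unique to the second, and the remaining change belongs to shared species.

3. Partition between autumns with those same halves, A against A and B against B, reporting biomass per half-core. Whole cores miss fewer species and would not match the controls.

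4. Use the first five autumns as starting years, retain lags with at least two year pairs, and try other windows.

5. Regress each component on lag, controls included, with random effects for station, starting year and comparison year. Apply sign(x)√|x| if residuals are heavy-tailed. Departure from lag zero is the signal.

6. Fit 1,000 random subsets, each using any station-year only once, and report the median with the 2.5th and 97.5th percentiles.

7. Refit without the controls, then without species found at under 10% or 30% of stations. Plot controls and coverage, roughly 1 − singletons/N, by year to reveal shifting noise.

Support for halves as substitutes for replicates is thin and comes from grassland. Clumped clams could make them understate noise, which paired cores would reveal. Splitting also misses weather effects on catchability, and a lost species may still live on the flat.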